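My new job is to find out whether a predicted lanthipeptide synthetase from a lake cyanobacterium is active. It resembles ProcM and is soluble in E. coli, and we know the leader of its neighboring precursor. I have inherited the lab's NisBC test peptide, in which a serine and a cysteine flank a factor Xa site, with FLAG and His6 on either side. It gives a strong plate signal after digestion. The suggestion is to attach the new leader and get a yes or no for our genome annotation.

A no from that construct would tell me very little. The enzyme has to work on everything I put after the leader, tags included. Even ProcM, which accepts many natural cores, can fail on a FLAG-bearing peptide that NisBC handles well. I could end up annotating a good enzyme as dead.

First, I will look over the tags and linkers for clustered charge near the ring. Acidic FLAG stands out, so my most important move is to build a second version with the more neutral HA, keeping His6. The basis for that choice is slim. Charge is not a proven cause, there is no known cutoff, and this relative may tolerate FLAG. Running both will show me.

Next, I will coexpress each with the enzyme, capture by His6, and detect the opposite tag with and without factor Xa treatment. A thioether holds the cut halves together, so percent resistance is 100 times the digested signal divided by the mock-digested signal.

For background, I need a culture without the synthetase and separate alanine mutants of the serine and cysteine. I will also replace the serine with threonine, whose dehydrated form is less likely to cyclize unaided. Lower resistance that stays above background would support enzymatic closure.

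If everything sits at background, I will exchange any remaining charged tags before touching the ring. After that, I will try the enzyme's natural precursor and look for a loss of 18 Da per dehydration. Closing a ring does not change the mass, so I will need fragmentation to confirm it.

Finally, if we later use this enzyme for phage display, I must repeat the assay on that fusion. I would link the precursor to the C-terminus of pIII, which remains in the cytoplasm before assembly. A Sec-exported N-terminal fusion is likely to come out unmodified, probably because export is too quick or rejects rings.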